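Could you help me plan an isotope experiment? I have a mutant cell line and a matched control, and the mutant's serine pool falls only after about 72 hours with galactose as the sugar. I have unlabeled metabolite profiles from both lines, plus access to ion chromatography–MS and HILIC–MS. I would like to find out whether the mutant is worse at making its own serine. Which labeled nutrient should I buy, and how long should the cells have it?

The usual choice is a labeled version of something already in the medium, but those nutrients deliver label poorly to 3-phosphoglycerate (3-PG), the precursor of serine. Galactose enters glycolysis slowly, and glutamine contributes little even over several days.

Buy [U-¹³C₆]glucose and give it for only 10 to 30 minutes. That is long enough to label 3-PG well, yet short enough for an established defect to remain visible.

Grow both lines in ordinary galactose for your 72 hours, seeding the slower one more densely. Pilot the smallest effective dose, then spike it in from a concentrated stock without washing or replacing the medium. Stop at least three wells per line at 10 minutes and another three at 30.

Run 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. Correct for natural abundance and calculate M+3/(M+0 + M+1 + M+2 + M+3). Comparable, substantial 3-PG labeling with less label in the mutant's products indicates impaired synthesis. A negative result is less conclusive, because glucose might reverse some defects within minutes.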